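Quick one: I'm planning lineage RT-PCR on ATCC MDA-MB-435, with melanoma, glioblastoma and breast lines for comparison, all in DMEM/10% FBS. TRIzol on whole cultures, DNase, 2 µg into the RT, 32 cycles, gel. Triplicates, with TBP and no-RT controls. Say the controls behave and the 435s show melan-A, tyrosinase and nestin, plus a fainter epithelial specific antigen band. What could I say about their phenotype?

MDA-MB-435 was long used as a breast line, but it derives from the M14 melanoma, so melan-A and tyrosinase are what you'd expect. Nestin fits too, since it is common in melanoma and other neural crest derivatives.

Because you're extracting whole cultures, could stray melanoma or glioblastoma cells be supplying those bands? Thirty-two cycles can detect a minority population, but it would only mislead you if the 435s lacked these transcripts themselves. You have ATCC stock whose own origin accounts for all three, so there's no reason to invoke a second line.

You can say that the cultures have a melanocytic expression profile, with nestin and detectable epithelial specific antigen mRNA, consistent with their melanoma origin. The faint epithelial band doesn't establish breast identity, and nestin alone doesn't establish neuronal differentiation. Describe this as mRNA expression in the culture, and compare each band with the same amplicon in your reference lines, treating endpoint intensity as a rough guide to abundance.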